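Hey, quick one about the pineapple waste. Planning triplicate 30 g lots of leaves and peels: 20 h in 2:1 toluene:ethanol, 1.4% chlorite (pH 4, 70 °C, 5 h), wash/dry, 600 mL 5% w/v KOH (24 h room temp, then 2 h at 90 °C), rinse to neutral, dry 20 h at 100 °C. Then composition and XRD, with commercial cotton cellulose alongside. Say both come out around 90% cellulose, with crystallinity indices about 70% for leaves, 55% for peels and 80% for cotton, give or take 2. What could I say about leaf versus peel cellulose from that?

Picture a cellulose microfibril going through this. The solvent removes surrounding waxes and the chlorite attacks lignin, but neither enters its crystals. Alkali could swell them and convert cellulose I to II, but that takes roughly 3 M or more. Your KOH is about 0.9 M, and neither the long soak nor heating makes up the difference, since heat doesn't favour that swelling. The microfibril loses its hemicellulose coating and remains cellulose I.

During drying it sticks to its neighbours, which may shift apparent order slightly. It also retains some amorphous material, which lowers the index. However, both preparations are dried alike and reach about 90% cellulose, so neither effect plausibly explains a 15-point gap against a spread of 2.

You can say that the extraction gives similarly pure cellulose from both, with the leaf cellulose clearly more ordered by XRD than the peel cellulose, and both below cotton. That fits leaves being rich in thick-walled fibres and peels having more primary wall. Report the indices as relative values for the isolated celluloses, since they also reflect crystallite size and calculation method. With copper radiation, peaks near 15–16.5° and 22.5° will confirm cellulose I.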